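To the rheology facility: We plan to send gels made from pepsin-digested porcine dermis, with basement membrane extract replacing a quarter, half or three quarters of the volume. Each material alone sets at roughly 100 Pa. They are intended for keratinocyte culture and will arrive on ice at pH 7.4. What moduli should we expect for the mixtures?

Reply: In a replacement series, neither network remains at the concentration that gave its quoted stiffness. Gels usually weaken faster than they are diluted, so the incoming material may fail to repay what the outgoing one loses. Your digest relies mainly on collagen fibrils, and I suspect that labelling every mixture 100 Pa would overstate the middle ones.

The nearest guide, itself lightly tested, is dilute purified collagen with equally stiff extract. Its modulus is maintained at 25% extract but undershoots both pure gels at 50–75%, probably because dilution and disrupted fibril connections dominate reinforcement. A tissue digest contains other components and may differ.

Please send enough for triplicates of all five formulations from one extract lot, plus digest diluted equally with buffer. We'll set them for 30 minutes at 37 °C and test at 1 Hz and 1% strain, which should show whether your series dips and where.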